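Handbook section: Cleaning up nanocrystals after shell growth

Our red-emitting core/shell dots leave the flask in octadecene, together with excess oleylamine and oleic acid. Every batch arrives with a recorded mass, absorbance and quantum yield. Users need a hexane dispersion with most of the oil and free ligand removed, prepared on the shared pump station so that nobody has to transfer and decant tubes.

1. Pack 24 mL of nonporous octadecyl-silanized glass beads, 70–110 μm across. Coarser beads hold less.
2. Shake spare beads with crude and methanol, and confirm under UV that they become coated. Few formulations have been tested.
3. Measure the volume that clears 99.5% of an injected dye's integrated signal. This volume, VE, sizes the washes.
4. Condition with methanol, then introduce 2 mL of crude together with methanol at 10 mL/min or less. **This choice determines capture.** The liquids stay separate, so the dot-bearing oil spreads over the beads. Do not substitute ethanol, because it dissolves more oil and the precipitated dots cannot adhere unaided.
5. Leave the last quarter of the bed dark as a margin. If dots break through, check wetting and load less.
6. Pass about 2 VE of methanol to draw impurities from the film.
7. Only now apply about 0.5 VE of ethanol. It extracts more strongly, so stop early if dots escape.
8. Elute with hexane, which redissolves the dots, and keep the fluorescent fraction.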